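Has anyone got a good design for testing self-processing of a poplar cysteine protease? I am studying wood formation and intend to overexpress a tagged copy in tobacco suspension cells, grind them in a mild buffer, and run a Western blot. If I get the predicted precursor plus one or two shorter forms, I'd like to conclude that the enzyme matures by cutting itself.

A shorter band appears whenever something cuts your protein and leaves a piece that the antibody recognizes. The cutter could be your enzyme, another protease in the living cell, or one released by grinding. The blot records the size of the piece without recording what made it.

This matters even for relatives of well-known self-cleaving enzymes. In human melanoma cells, the overexpressed calpain-3 variant hMp84 gives similar fragments whether its active site works or not. Your plant system is different, so treat the source of its bands as open and build the experiment around an inactive copy.

First, replace the catalytic cysteine with serine in the very isoform you are studying, keeping the tag and vector the same. Confirm it by sequencing. The protein loses its activity but still offers cleavage sites to other enzymes.

Second, introduce empty vector, wild type and mutant into the same tobacco line in parallel, and harvest at the same time. Keep dying cells along with healthy ones, since an active protease could affect survival.

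Third, if you need to know whether cleavage happens before lysis, divide each harvest between your mild buffer and hot SDS buffer. Treat fragments that disappear with hot SDS as extraction artifacts.

Fourth, run all the samples on one gel, check loading, and compare the precursor as well as the shorter forms. A missing fragment means little if the mutant is barely expressed.

Now read the mutant lane against the wild type. Fragments that persist in the mutant do not require your construct's active site, whatever produces them. Fragments seen only in the wild type depend on its activity, either directly or through cell death that it causes.

Make the mutant before you start the cultures, describe bands unique to the wild type as activity-dependent, and leave shared bands out of your argument for self-maturation.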